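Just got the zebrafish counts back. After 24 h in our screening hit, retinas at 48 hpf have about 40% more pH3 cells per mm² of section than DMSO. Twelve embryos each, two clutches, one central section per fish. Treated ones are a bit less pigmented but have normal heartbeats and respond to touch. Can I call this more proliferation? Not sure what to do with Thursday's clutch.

Not yet. With the paler pigment, my first bet is developmental delay: retinal proliferation is falling around 48 hpf, so a younger retina has more mitoses per area. Cells lingering in mitosis would also raise pH3, and smaller eyes could inflate the density.

Check your existing images first for raw counts, retinal area and layering. Plenty of prometaphases with few anaphases would suggest arrest.

Then use Thursday's clutch like this:

1. Repeat the treatment from 24 hpf, with about twelve embryos per group, adding a half dose to see whether the effect separates from the pigment change.
2. Fix DMSO controls at about 40, 44 and 48 hpf. Match stages by head-trunk angle and body length, since the compound could affect pigment directly.
3. Pulse with EdU shortly before fixing. A common starting point is 500 µM in 10% DMSO for 20 minutes on ice, followed by a short warm recovery, identically for all groups.
4. Score EdU and pH3 blind, as fractions of retinal nuclei, ideally in three sections averaged per fish.

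If treated retinas resemble stage-matched controls, it's delay. Higher pH3 without higher EdU points to slower mitosis. If both exceed stage-matched controls, you have a good case for increased proliferation, which a later rise in cell number would confirm.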